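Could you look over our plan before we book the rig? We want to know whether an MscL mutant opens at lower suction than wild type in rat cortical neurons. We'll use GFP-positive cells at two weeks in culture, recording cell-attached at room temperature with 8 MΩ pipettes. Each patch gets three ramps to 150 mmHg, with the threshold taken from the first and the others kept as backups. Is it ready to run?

Consider what lies between your suction line and the channel. You are applying force through a living structure, and scoring the first time it is loaded. Whenever a sensor's surroundings bear some of the load, an early reading can say more about them than about the sensor, so different sensors look alike.

In your patches, the cytoskeleton probably resists stretch at first. A sensitive mutant can then appear to need nearly twice the suction it needs later, which puts it beside wild type. The evidence is limited to one mutant, but you could discard a mutation that works.

So change the plan. Early cycles often evoke partial responses, bursts of small events whose threshold barely differs between variants. The mutation's effect appears in the full responses that emerge with repetition, which are larger, less noisy and close sharply on release.

Ramp to about 150 mmHg, continuing through small flickers, then release and let the current recover. Start with about ten cycles, and fix the ramp rate, rest interval and maximum count in a pilot. Give GFP-only cells the same treatment, which should evoke no comparable current. Classify sweeps by waveform, blind to variant and pressure, rejecting any that fail to return to baseline. Then average each class separately within each patch, and compare variants on full thresholds, with cells as replicates.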